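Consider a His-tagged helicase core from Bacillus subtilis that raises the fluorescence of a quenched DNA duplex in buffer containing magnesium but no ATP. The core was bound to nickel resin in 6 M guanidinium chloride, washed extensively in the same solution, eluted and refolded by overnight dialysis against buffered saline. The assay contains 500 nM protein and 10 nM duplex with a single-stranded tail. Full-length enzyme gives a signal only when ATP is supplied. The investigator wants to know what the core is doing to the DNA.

The standard response is to test for nuclease contamination and passive melting. Its weakness is the assumption that a reaction with no added ATP contains none. Limited evidence suggests that a core purified in its folded state can retain enough cellular nucleotide to unwind DNA after overnight dialysis, even when the complete enzyme does not. Such preparations first need an A260/A280 comparison, longer dialysis and another test of ATP dependence.

This core, however, was washed while unfolded in guanidinium chloride. Unfolding dismantles the nucleotide pocket, washing removes its contents, and the refolding buffer supplied no replacement. The standard investigation is therefore appropriate.

1. Repeat the time course alongside DNA in buffer alone. Also mix the protein with the fluorescent strand alone, since binding can change a dye's brightness.

2. Stop samples with EDTA and SDS, including an unlabeled copy of the labeled strand to limit reannealing. Digest the protein and run a native gel beside intact and heat-separated duplex. Include a protein-free sample with the same stop mixture.

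3. Run the products on a denaturing gel as well. Shortened strands indicate a nuclease, which can produce fluorescence by cutting the dye away from its quencher.

4. If cleavage appears, purify the core further by size exclusion and see whether the cutting activity separates from it.

5. If intact strands are released, titrate the protein and measure single-strand binding over the same range. Passive melting generally needs enough protein to coat the released strands, so its extent should track binding.

6. Preincubate the core with excess unrelated single-stranded DNA, and separately try a more stable duplex. Both should reduce passive melting.

Shortened products justify attributing signal to degradation. Intact products that appear only at coating concentrations support melting by single-strand binding. If the duplex stays whole, examine dye effects or local fraying before claiming any unwinding.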